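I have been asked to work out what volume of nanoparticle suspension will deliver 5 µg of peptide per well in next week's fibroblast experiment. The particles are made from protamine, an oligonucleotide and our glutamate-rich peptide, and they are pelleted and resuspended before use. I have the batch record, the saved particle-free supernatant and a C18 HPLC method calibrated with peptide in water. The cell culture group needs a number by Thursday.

My volume is 5 µg divided by the bound peptide per microlitre, and bound means applied minus free. Everything therefore rests on the calibration.

Without protamine, an acidic peptide can linger in the HPLC and appear one injection late, even after a strong gradient. My standards could lose peptide while the supernatant, with its leftover protamine, loses less. I would overestimate free peptide, underestimate the cargo and overdose the cells.

I will make four standard levels in independent duplicates, then add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and of the supernatant. Calibrating on pre-spike concentrations cancels the dilution. None goes into the particle suspension, where it could alter binding.

That 75 µg/mL comes from experience with one peptide, so I need checks. I will follow spiked and unspiked top standards with protamine-only blanks, expecting negligible peptide after the spiked one. I also need clear vials, resolved peaks, good recovery from supernatant and constant area up to my highest total protamine. If peptide still lingers, I will try more protamine.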